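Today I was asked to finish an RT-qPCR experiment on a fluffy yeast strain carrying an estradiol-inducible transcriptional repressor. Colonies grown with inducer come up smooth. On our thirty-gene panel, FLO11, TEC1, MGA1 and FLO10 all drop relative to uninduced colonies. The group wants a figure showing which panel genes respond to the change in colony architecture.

FLO11 itself is down, and the other three also fall when it is deleted. I could be seeing feedback from Flo11 loss, since architecture alone can affect very little. Matching flo11Δ would therefore settle nothing.

I'll run the panel on two cis3Δ isolates, flo11Δ, the inducible strain and their parent, all on estradiol. Evidence for cis3Δ is narrow, so I must first see smooth colonies with FLO11 largely preserved. Only genes shifting comparably in every smooth strain get labeled as architecture candidates. Overlap confined to flo11Δ gets labeled as consistent with reduced Flo11.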